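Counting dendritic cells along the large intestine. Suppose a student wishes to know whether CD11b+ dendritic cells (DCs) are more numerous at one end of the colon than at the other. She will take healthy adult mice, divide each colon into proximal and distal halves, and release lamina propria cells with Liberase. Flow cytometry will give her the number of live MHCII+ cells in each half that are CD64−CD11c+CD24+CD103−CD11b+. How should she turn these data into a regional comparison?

Reporting that number as DCs would overcount them and could distort the regional difference. The gate includes atypical macrophages that lack CD64, F4/80 and CD88. They express CD14, but so does a subset of DCs, so excluding CD14 produces an undercount instead. Together these two subsets account for roughly 30% of the gate. Both are abundant distally, and the macrophages are also abundant proximally, so no single correction serves both halves.

CD26 tells them apart. The student should stain CD14 and CD26 together, include a CD26 isotype control and leave CD14 out of the dump channel. After excluding cells bearing Ly6C, CD64 or CD88, she gates as planned and plots CD14 against CD26.

Conventional DCs are CD14−CD26+. The CD14+CD26+ cells are DCs too, as they depend on FLT3L and induce Th17 cells in culture. The CD14+CD26− cells are the macrophages, which are vacuolated and more phagocytic.

She should count all three in each half of every mouse, then compare the regions one population at a time.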